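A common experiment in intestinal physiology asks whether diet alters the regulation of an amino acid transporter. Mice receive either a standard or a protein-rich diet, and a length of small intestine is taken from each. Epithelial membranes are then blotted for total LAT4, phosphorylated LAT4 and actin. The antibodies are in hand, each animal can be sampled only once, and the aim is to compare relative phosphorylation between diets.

Wash the intestine thoroughly and release intact villi with cold EDTA before lysing any cells.

This follows from how a band arises. Its intensity reflects the protein originally present multiplied by the fraction that survives preparation. Scraping and freezing mucosa saves time, but probably breaks cells open amid mucus and digestive proteases. LAT4 can end up too degraded to measure, and no normalization restores a missing band. The contaminants must therefore leave while the cells are whole.

Work at 0–4°C with calcium- and magnesium-free PBS. Include protease and phosphatase inhibitors at collection, at lysis and preferably with the EDTA.

1. Open the gut lengthwise and wipe off mucus with a coverslip at 45°, sparing the mucosa.
2. Wash 1–2 cm pieces three times in 20 mL PBS, shaking hard for 10 seconds each.
3. Rotate slowly for 30 minutes in PBS with 2 mM EDTA, then discard the liquid.
4. Invert gently five times in 20 mL PBS and collect the suspension. Repeat in fresh PBS with 15 vigorous inversions. Check both for villi.
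5. Pellet for five minutes at 1,500 rpm (about 400 × g). Resuspend, spin for three minutes at 1,000 rpm, and keep the pellet.
6. Sonicate twice for five seconds in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. Clear for 15 minutes at 2,000 × g, then spin the supernatant for one hour at 100,000 × g.
8. Resuspend in 30 µL of that buffer, snap-freeze and store at −80°C.
9. Incubate 15 µg in reducing Laemmli buffer for 20 minutes at room temperature, blot, and calculate (phospho-LAT4/actin)/(total LAT4/actin).

Phosphorylation changes remain detectable, although drift during isolation is unquantified. Pilot the preparation first, checking for full-length LAT4 and fragments, ideally beside knockout tissue.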